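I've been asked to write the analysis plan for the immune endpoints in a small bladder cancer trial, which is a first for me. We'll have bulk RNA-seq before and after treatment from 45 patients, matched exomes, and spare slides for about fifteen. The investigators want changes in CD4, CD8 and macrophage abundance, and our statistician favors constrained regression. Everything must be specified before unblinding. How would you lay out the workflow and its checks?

I'd prespecify one constrained method, with the exomes and slides as independent checks. EPIC with its tumor reference is a good choice because it covers all three populations and allows for uncharacterized tumor content.

1. Fix sample criteria, including biopsy timing, RNA quality, depth (say 30 million read pairs) and handling of missing pairs. Process each patient's samples together.

2. Lock the software, annotation and reference versions. Supply linear TPMs and define the endpoints as fractions of all cells.

3. While blinded, test recovery on simulated mixtures from bladder single-cell data, and set poor-fit thresholds.

4. Check that total immune and stromal fractions fall as exome-derived purity rises.

5. Stain the slides for CD3, CD4, CD8 and CD68, requiring CD3 for CD4 T cells because macrophages also express CD4. Report rank correlations with confidence intervals, which will be wide with fifteen patients.

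6. Test paired changes with Wilcoxon signed-rank tests and Holm correction across the three endpoints, reporting effect sizes and intervals. If comparing arms, model post-treatment values adjusted for baseline.

7. Name quanTIseq as a sensitivity analysis, and state which validation failures make an endpoint exploratory. CD4 is the likeliest casualty.

EPIC weights its genes, but if your statistician chooses unweighted least squares, a few extremely expressed genes can push CD4 and CD8 in opposite directions. In that case, prespecify that if their unnormalized estimates correlate at r ≤ -0.3 (a heuristic), you'll drop each tumor's highest signature gene from all samples and the reference, refit, and repeat until r exceeds -0.3. Validate against the slides.

Record specimen type too, since comparing a transurethral resection with a cystectomy or scarred tumor bed can mimic a treatment effect.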